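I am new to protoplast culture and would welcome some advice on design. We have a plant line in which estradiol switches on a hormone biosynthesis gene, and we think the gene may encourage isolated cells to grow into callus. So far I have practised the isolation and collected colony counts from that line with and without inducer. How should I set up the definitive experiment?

Build it around wild-type cells that receive everything the transgenic cells receive. Inducible promoters are often slightly active at rest, and with a hormone gene that activity can produce the whole phenotype. Your present counts show only what further expression adds.

Prepare both genotypes together, at equal density in your usual medium. Include untreated wells, then vehicle and 0.1, 1 and 5 µM estradiol, holding DMSO at 0.1%. Apply this series at plating and, in other wells, shortly before division starts, when induction may be more effective. Score calli per plated protoplast after two weeks, for three separate isolations.

Your main tests are line versus wild type within each treatment, especially those without estradiol. Treat isolation as a block and adjust for multiple comparisons.

Measure the transcript too, regarding the uninduced line as a possible low dose, and confirm any advantage in an independent line. Support for any particular dose or day is thin, which is why you try several. If uninduced cells match wild type in both transcript and callus, your original comparison is sound.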